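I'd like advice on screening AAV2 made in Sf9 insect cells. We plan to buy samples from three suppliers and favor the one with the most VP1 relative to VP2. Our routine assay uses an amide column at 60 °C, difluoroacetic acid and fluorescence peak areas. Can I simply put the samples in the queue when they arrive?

Check the temperature first. With HEK293-derived AAV2, overlap at 60 °C assigns VP1 signal to VP2 and roughly halves their ratio despite repeatable peaks, whereas 25 °C nearly resolves them. For your insect-cell material, inject one sample three times at each temperature. Compare the valley between VP1 and VP2, their ratio and their combined fraction of the total area. Should cooling deepen the valley and change the ratio with that fraction steady, screen all three suppliers at 25 °C. Should the valley and ratio stay put, queue the samples under your routine conditions.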